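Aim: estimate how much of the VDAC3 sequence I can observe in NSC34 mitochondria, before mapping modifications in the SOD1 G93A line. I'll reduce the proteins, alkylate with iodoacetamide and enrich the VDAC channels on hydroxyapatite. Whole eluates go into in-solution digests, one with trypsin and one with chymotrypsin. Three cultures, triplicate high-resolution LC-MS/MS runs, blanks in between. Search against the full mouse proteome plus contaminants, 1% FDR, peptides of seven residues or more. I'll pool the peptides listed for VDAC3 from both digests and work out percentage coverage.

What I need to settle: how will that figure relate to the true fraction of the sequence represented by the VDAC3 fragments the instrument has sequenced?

The pooled figure should approximate the true fraction, provided each residue is counted once where peptides overlap.

The main thing that could inflate it is that hydroxyapatite also enriches VDAC1 and VDAC2, and a peptide shared between isoforms may be listed under VDAC3 regardless of origin. How much could that add? The isoforms are roughly 70% identical, but their differences are scattered, so most peptides of seven or more residues contain a distinguishing position. Searching the full proteome lets those be assigned correctly. The few identical peptides will also be released from VDAC3 in the same digest and will coelute with their counterparts. Even a wrongly credited ten-residue stretch adds only about 3.5 percentage points to a 283-residue protein. False matches at 1% FDR should add little, while the length cutoff pushes slightly the other way.

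The straightforward reading therefore holds. Coverage should be close to the fraction actually sequenced, probably within a few percentage points. I'll report the pooled value, with shared peptides marked on the sequence map.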